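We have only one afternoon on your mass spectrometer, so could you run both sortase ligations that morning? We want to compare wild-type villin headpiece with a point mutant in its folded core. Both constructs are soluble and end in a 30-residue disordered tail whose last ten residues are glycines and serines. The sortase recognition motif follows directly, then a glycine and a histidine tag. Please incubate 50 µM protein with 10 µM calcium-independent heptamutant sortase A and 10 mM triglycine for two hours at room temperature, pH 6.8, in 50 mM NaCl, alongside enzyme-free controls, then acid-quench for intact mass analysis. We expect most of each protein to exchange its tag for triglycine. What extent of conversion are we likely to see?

I need an accessible motif, a favorable equilibrium and enough time for most of the tag to exchange. A motif pressed against a folded domain can react poorly, but here it follows 30 disordered residues, the last ten being glycines and serines. The core mutation should have little influence that far away, and both proteins are soluble.

The reaction is reversible, but 10 mM triglycine is a 200-fold excess over all the tag that could be released. With an equilibrium constant near one, I get a ceiling above 99%.

The heptamutant needs no calcium, though pH 6.8 is below optimal. Taking an amine pKa near 8, I still have about 0.6 mM unprotonated triglycine. Each enzyme needs only five productive turnovers, and even a modest assumed efficiency of 50 per molar per second would give about 97% conversion in two hours.

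Could the tag disappear without the intended ligation? The product retains the motif, so repeated cleavage could slowly divert it into irreversible hydrolysis. This much triglycine should strongly outcompete water, however, and the hydrolyzed protein would be 171 Da lighter than the desired product. Cyclization, if either construct begins with glycine, would face the same competition and give a species 189 Da lighter. I could not mistake either for success on proteins this small. The enzyme-free controls will reveal any prior tag loss, and the acid quench stops the reaction while samples wait.

Removing the histidine tag may change ionization efficiency, which makes peak ratios approximate, but is unlikely to obscure a reaction near completion.

I expect high and similar conversion for both proteins, probably around 90% or better, with minor starting material or hydrolysis product. I'll run both ligations that morning as specified.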